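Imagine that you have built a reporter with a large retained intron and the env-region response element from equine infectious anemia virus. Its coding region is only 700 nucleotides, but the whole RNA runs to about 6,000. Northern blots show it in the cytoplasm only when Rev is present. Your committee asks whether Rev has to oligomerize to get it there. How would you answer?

Many of you would reach for L95D, since it breaks self-association. Unfortunately, it also disrupts nuclear localization, despite lying far from the known localization signal. It therefore shuts down even transcripts that tolerate weak oligomerization.

You have two better choices. E109K localizes normally, so a defect is easier to attribute, though its remaining self-association can conceal dependence. L95D with an SV40 nuclear localization signal at its C-terminus has the stronger association defect, but regains localization only in part.

Which suits us? Count all 6,000 nucleotides, because that is what Rev exports. Long RNAs tend to depend more on oligomerization, so I would start with E109K. Verify its location by staining and its weakened association by proximity ligation. Then blot total, nuclear and cytoplasmic RNA over a dose range, alongside wild type, no Rev, and short and long control transcripts.

If your reporter drops much further than the short control, you have evidence of dependence. Tell your committee which RNA you tested, because trimming that intron could change the answer.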